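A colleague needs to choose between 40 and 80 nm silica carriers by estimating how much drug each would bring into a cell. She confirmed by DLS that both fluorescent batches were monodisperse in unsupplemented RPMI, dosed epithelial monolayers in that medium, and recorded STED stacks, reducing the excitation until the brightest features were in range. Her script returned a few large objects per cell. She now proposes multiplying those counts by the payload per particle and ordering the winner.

Repeat the exposures in RPMI with 10% fetal bovine serum before calculating any payload. The large objects are probably agglomerates, which silica can form on membranes in serum-free medium however good its DLS trace looks. Lowering the excitation to accommodate them would have hidden single particles, and watershed cannot divide a clump with no internal minima. The ranking could therefore point either way, and reprocessing will not recover the missing signal.

She should prepare both sizes freshly at 9 × 10¹⁰ particles/mL, about 5.4 µg/mL for 40 nm and 43 µg/mL for 80 nm. After five hours, two washes, and fixation, she should examine one coverslip per size, cutting both doses if either shows surface clumps. Only then should she count objects lying fully inside cells.

Because one object can hold several particles, its content should be bracketed using w/d, 0.91(w/d)², and 0.74(w/d)³, where w is object width and d is particle diameter. Multiplying the per-cell totals by payload gives rough delivery ranges with serum present. If those ranges overlap, the images do not identify a winner.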